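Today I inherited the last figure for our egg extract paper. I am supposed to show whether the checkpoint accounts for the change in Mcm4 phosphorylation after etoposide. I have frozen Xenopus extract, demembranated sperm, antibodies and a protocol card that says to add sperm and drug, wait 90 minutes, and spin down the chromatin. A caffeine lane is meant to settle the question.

I need nuclei to form first. Otherwise, etoposide will trap topoisomerase II on decondensing sperm, keep nuclei small and cut Cdc7 binding independently of the checkpoint. Caffeine could still rescue Mcm4 and fool me, because losing the shift probably takes both checkpoint-driven dephosphorylation and loss of the usual Cdc7 surplus.

I'll dose at around 30 minutes, after looking under the microscope, and confirm that the checkpoint fires. Other groups' findings vary, so I'll also run the card's timing, comparing nuclear size and judging caffeine rescue separately for Cdc7 and Mcm4.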